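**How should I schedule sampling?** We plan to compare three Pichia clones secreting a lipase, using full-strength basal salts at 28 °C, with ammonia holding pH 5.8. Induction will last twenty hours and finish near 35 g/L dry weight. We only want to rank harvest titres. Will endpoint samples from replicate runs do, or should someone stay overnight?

**Best answer.** Your base doubles as a nutrient, so its delivery follows acidity and needn't match demand. That can make a good producer look poor, provided the starting reserve is small enough to run out.

It is a real risk with one-fifth salts. Proteolysis, probably prompted by nitrogen starvation, can erase the product between daily samples, so that medium needs about 5 g/L ammonium chloride from the outset.

Your salts are undiluted, however. Neutralizing their phosphoric acid leaves roughly 350 mM ammonium, enough for about 60 g/L of dry cells, and you stop at 35. Keep the recipe, sample every replicate at twenty hours, and let everyone go home overnight.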